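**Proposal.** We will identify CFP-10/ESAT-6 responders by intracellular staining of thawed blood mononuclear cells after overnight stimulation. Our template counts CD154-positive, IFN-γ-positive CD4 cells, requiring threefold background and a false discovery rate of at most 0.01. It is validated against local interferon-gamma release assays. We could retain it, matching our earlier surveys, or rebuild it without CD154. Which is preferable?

**Review.** Seeing CD154 in an overnight assay gave me pause, because high-background markers can leave misleading positives after subtraction. Used alone, it can overcount tuberculosis sensitisation, for unknown reasons and not in every laboratory, which makes a local check like yours necessary.

But that overcount depends on cells bearing only CD154 entering the tally. Your gate admits none, since every counted cell must also make IFN-γ. CD154 remains informative alongside a cytokine, and removing it would sacrifice continuity. Retain the template and its two thresholds.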